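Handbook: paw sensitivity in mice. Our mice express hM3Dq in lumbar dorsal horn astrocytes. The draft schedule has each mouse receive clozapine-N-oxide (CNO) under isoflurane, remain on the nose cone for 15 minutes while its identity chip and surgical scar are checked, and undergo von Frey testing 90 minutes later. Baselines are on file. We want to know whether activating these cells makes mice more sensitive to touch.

Thresholds reflect synaptic changes that begin soon after dosing. In rats, astrocyte Gq activation appears to strengthen nociceptive synapses when touch and movement input is arriving, and to weaken them otherwise. The draft schedule could therefore erase hypersensitivity, however alert the mouse is at testing.

1. Check chips and scars on another day, so that dosing needs no anesthesia.
2. Inject habituated, awake mice intraperitoneally and release them immediately, because the first minutes matter most.
3. Handle all mice alike and record activity for at least 15 minutes, since their input should be comparable.
4. Give CNO to control-vector mice too, to reveal effects of the drug itself.
5. Test at about 1.5, 4.5, 24 and 48 hours to cover onset and recovery. Subtract the mean control change from baseline from the mean hM3Dq change.

The evidence is limited and comes from rats. To check it in mice, pilot both vectors with awake and anesthetized dosing, and compare the control-corrected changes. Until then, an anesthetized null cannot rule out an astrocyte effect.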